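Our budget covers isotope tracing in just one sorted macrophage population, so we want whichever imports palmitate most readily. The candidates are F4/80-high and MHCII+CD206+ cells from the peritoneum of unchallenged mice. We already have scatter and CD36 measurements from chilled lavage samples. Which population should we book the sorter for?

Cold staining reports a surface pool S, whereas warm cells display S + Δ. Ranking by S can fail when Δ differs between subsets, and MHCII-high cells gain surface CD36 within 20 minutes at 37 °C. This may explain why the smaller, dimmer MHCII+CD206+ cells import more fatty acid.

It follows that you should choose by uptake itself. Provisionally book MHCII+CD206+ cells, which CPT1A, mitochondrial potential and Cd36/Pparg transcripts also favor. Before sorting, confirm the choice with 5 µM BODIPY C16 for 20 minutes at 37 °C, comparing subsets within each mouse.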